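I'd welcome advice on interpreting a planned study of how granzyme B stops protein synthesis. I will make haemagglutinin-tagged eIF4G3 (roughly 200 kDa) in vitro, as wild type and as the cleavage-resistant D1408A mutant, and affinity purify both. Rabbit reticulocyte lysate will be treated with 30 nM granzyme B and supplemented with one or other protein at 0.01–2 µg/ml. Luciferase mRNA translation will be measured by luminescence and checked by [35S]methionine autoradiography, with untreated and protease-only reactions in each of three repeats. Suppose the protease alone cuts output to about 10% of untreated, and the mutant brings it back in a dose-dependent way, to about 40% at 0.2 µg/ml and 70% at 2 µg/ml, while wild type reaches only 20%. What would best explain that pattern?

I'll trace the added eIF4G3 from purification to light output. At 200 kDa, 0.2 µg/ml is about 1 nM and 2 µg/ml about 10 nM, and any misfolded fraction makes the active amount smaller. It enters a lysate containing 30 nM granzyme B. Wild type can be cut at D1408 and lost like the endogenous factor, while the mutant should survive to recruit ribosomes.

Could the mutant instead end up stuck on the protease, shielding everything else? Even with perfect one-to-one binding, 1 nM would remove only about 3% of the enzyme, which could hardly raise output from 10% to 40%. The top dose would still leave 20 nM free. Removing the aspartate that granzyme B recognises should also weaken binding, so direct inhibition doesn't hold up. An initiation factor, by contrast, is reused, so nanomolar amounts can support substantial translation.

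Could something carried through purification, or a change in luciferase activity, supply the extra signal? Contaminants should accompany wild type equally, and agreement with the radiolabelled band would show that more full-length protein is present.

My best explanation is that granzyme B stops translation largely by cleaving eIF4G3 at D1408, and the resistant protein replaces the lost function. Wild type helps a little because it works until it is cut. The missing 30% could reflect too little active mutant, interference by cleavage fragments or other damaged targets, so the pattern supports eIF4G3 as a major target without making it the only one.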